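Subtracting a control removes part of the answer whenever the control itself pushes in the direction being measured. Immunologists, for example, track cells crawling out of a collagen droplet towards an attractant. Equal attractant inside and outside should give no directional movement, yet cells can still drift outward, possibly because collagen binds some and leaves a gradient. Deducting that drift understates migration. The control was assumed to be neutral merely because of how it was made.

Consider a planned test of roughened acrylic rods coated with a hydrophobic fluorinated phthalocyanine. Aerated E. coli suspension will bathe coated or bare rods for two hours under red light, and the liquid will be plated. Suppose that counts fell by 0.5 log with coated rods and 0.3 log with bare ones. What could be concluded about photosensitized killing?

The baseline here is an active treatment, since it halves the count. Such a loss can fairly be deducted only if it also occurs in the test. The bare rods correspond to the drifting control, and the tempting answer of 0.2 log could condemn a useful coating. Unlike the attractant, however, the active ingredient here has a simple switch, the lamp, which offers a better baseline.

Despite being hydrophobic, this coating can nearly eliminate the loss seen on rough acrylic, probably because fewer cells adhere. Killing could therefore account for almost all of the 0.5 log. To decide, run both kinds of rod lit and dark, at least in triplicate. If the two bare runs agree and coated rods lose almost nothing in darkness, credit essentially the whole reduction to photosensitization and report the bare loss separately.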